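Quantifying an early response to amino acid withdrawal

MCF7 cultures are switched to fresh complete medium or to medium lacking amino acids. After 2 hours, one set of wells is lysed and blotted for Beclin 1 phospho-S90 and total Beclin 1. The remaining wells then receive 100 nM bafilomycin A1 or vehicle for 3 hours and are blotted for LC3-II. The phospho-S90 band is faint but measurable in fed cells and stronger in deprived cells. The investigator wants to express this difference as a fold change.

Most people would first normalize each phospho-S90 band to total Beclin 1 and divide the deprived value by the fed value. Here, that is the right calculation.

It becomes misleading when the cells used for the phosphorylation blot have been exposed to bafilomycin. A standard 3-hour treatment at 100 nM can itself increase phospho-S90, apparently through reactive oxygen species, so treated fed cells no longer represent the baseline. In this experiment, however, the signaling wells were harvested before any inhibitor was added. What happened later in the other wells cannot have affected them.

Proceed by subtracting background from unsaturated bands and calculating P = phospho-S90 / total Beclin 1 for each lysate. Report P(deprived)/P(fed) across independent repeats as the response at 2 hours. No adjustment or scavenger control is required.

The later wells answer a separate question. Within each medium, subtract loading-normalized LC3-II in vehicle from that in bafilomycin to estimate flux over the following 3 hours.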